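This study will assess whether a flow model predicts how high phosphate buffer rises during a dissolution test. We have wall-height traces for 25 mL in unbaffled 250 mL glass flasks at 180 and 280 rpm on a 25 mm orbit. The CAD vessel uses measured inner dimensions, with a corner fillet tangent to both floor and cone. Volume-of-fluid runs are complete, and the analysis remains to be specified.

We will analyse the existing runs as they stand. A sharp change of slope between base and cone can depress the simulated crest and tail by a centimetre or more, but our fillet is already tangent, so no rebuilding is needed.

For each speed, we will plot the height of the 0.5 liquid fraction against angle from the centrifugal force, stepping inward from the wall until the bulk outline settles. Leading edge, crest and tail will be scored separately. Crests that match or lie up to 3 mm below the measurements will be accepted.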